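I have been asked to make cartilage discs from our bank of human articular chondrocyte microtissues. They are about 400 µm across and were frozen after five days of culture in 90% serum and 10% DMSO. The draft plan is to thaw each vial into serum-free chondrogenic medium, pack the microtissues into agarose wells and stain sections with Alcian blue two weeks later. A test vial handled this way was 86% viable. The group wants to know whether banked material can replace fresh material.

What catches my eye is the jump from 90% serum to none, in pieces that must join by their surfaces. That dilution removes protein along with DMSO and can kill the outermost cells, presumably through an abrupt fall in oncotic pressure, the osmotic pressure exerted by proteins. The dead cells apparently stay trapped in matrix at every joint. I would expect pale, glycosaminoglycan-poor seams that outlast the two weeks, and I could wrongly blame banking itself.

The viability figure cannot reassure me. With uniform cell density, a shell of thickness t on a sphere of radius R holds 1 − (1 − t/R)³ of the cells. At our radius of 200 µm, losing the entire outer 10 µm would leave 86% alive.

I will therefore take the DMSO out while protein stays high, using warm solutions throughout:

1. I will thaw at 37 °C and wash the contents of each 1 mL vial in 10 mL of DMSO-free medium containing 90% serum.
2. I will soak the microtissues in 50% serum for five minutes.
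3. I will give them another five minutes in 10% serum.
4. I will wash and resuspend them in serum-free chondrogenic medium.

Their age suits fusion. The incubator should be at 2% oxygen, because 20% also gives pale joints.

Support for this is limited and comes from in vitro work. The mechanism is unproven too, since extra washes change how DMSO leaves. My pilot will compare stepped washing, direct dilution and never-frozen microtissues, matched for donor, age and oxygen. Confocal live/dead imaging, with an ethanol-killed control, will show where any dead cells lie. On day fourteen I will inspect the joints and measure the Alcian blue-positive area fraction. If the test batch has dead surfaces, I will set it aside and thaw another.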